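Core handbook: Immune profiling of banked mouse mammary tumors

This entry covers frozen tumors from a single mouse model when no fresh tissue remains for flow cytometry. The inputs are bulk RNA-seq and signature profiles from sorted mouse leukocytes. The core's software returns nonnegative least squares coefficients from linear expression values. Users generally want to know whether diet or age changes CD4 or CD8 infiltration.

A gene expressed modestly in sorted leukocytes can be extremely abundant in a tumor. Under squared error, it can dictate which of two similar T cell profiles receives their common signal.

1. Trim each reference's top 1% of signature genes and run the fit. This stabilizes it but leaves tumor-specific extremes in place.
2. Compute Pearson r between CD4 and CD8 across mice before comparing groups. A value of -0.3 or lower may reflect misassigned signal.
3. In that case, note the highest remaining signature gene in every tumor, since these are the likeliest culprits.
4. Exclude that whole set from all tumors and references, so every mouse is scored on identical genes, and rerun.
5. Repeat steps 3 and 4 until r passes above -0.3, because other extremes may remain. If markers run out or the anticorrelation persists, report pooled T cells.
6. Record the exclusions and both correlations, and compare with stained sections. The cutoff is a heuristic borrowed from human tumors, so meeting it validates nothing and should not override independently confirmed biology.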